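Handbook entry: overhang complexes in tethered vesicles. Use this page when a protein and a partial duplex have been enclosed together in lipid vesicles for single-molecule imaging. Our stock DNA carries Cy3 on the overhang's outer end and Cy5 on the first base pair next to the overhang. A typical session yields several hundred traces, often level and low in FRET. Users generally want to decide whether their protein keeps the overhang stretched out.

1. Prepare two further DNAs with Cy5 about four and eight base pairs into the duplex, leaving Cy3 in place. This step matters most, because the stock DNA can read low while its end loops to another site. A few base pairs change both the dye's depth and the side it faces.
2. Image all three under the same conditions, empty of protein and with it bound, because each placement has its own resting values.
3. Use exposures no longer than 100 ms and examine hundreds of molecules singly, since pooling conceals brief events.
4. Tabulate the share of fluctuating molecules and compare their FRET distributions. Use the broadest reproducible response for dwell times. Treat distances as approximate, because dye orientation and surroundings vary.
5. Repeat promising constructs on an open surface with washout, protein titration and competitor DNA. Trapped protein can leave and rebind, mimicking motion.
6. If every placement is quiet, state that no looping was detected at those sites and that frame rate. Quiet traces are not evidence of hidden loops.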